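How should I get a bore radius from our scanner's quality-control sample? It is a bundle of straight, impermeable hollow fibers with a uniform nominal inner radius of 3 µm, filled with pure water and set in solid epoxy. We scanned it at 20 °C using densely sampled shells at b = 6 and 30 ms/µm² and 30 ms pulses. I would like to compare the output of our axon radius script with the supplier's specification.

Most people would start by fitting a cylinder model to the direction-averaged signal, and for your sample that is the right choice.

That fit becomes hard to interpret in tissue, where glial cells can retain signal at high b and inflate the radius, however well it repeats. There you would compare it with a radius from the spherical variance, which cancels somas but still picks up thick processes. Your fibers, however, sit in solid epoxy. All the visible water is inside uniform cylinders, so there is no second compartment to look for.

1. Fit spherical harmonics through order six to each shell, using a Rician likelihood so that the noise floor is not counted as signal. Divide the zeroth-order coefficient by the unweighted signal to get the spherical mean, SM.

2. Average SM over the interior of the bundle, aiming for an SNR of 100 or more.

3. Set the intrinsic diffusivity D₀ to about 2.0 µm²/ms, the value for water at 20 °C. Your script may default to a value meant for living brain.

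4. Confirm that the pulses are long enough. Here r²/D₀ is 4.5 ms, well below your 30 ms.

5. For each shell, calculate y = √b·SM and κ = 7γ²G²δ/(48D₀), where γ is the gyromagnetic ratio, G the gradient amplitude and δ the pulse duration. Keep the units consistent.

6. Calculate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with b = 6 as shell 1, and take the fourth root.

7. Repeat the scan to estimate precision.

Report the result as the bore radius and compare it directly with the specification. If it falls outside the supplier's tolerance, look first at gradient calibration, sample temperature and noise handling.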